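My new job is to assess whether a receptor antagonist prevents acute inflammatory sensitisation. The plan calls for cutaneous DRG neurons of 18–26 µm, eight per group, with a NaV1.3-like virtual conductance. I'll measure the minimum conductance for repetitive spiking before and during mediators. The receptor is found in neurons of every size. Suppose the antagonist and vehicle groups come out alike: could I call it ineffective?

I'd be inferring failure from a missing difference, and that difference can't be expected to exceed the control response. Controls that begin almost at their destination barely respond, so full protection and no protection look nearly identical.

These small neurons are such controls. Their threshold would fall by only about 0.05 nS/pF, which is easily lost in scatter. A null result would tell me next to nothing, and could bury a good antagonist.

I'll propose neurons above 30 µm instead, since mediators lower their threshold by 45–65% rather than 10–30%. Even there, eight per group detects only about 70% block or more, so I'll ask for twenty. I'll measure at each condition's own rheobase, enter zero when mediators alone cause repetitive spiking, and compare absolute differences, which remain usable at zero.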